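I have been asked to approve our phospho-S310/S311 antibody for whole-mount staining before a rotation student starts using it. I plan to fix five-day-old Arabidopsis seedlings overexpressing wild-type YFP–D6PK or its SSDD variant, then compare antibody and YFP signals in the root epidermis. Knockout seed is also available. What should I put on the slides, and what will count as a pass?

My instinct is to demand bright wild-type membranes and a blank mutant, but that would fail a good antibody. This one stains SSDD at the plasma membrane and leaves untreated wild type unstained there. Wild type stains internally after brefeldin A.

I'll therefore give the wild-type line 10 µM brefeldin A for 30 minutes, alongside a mock sample and identically treated d6pk d6pkl1 d6pkl2 roots. Provided blots show phosphate dependence, I'll approve the antibody if treated wild type gains internal staining that tracks YFP and the knockout gains none, regardless of blank membranes or stained SSDD.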